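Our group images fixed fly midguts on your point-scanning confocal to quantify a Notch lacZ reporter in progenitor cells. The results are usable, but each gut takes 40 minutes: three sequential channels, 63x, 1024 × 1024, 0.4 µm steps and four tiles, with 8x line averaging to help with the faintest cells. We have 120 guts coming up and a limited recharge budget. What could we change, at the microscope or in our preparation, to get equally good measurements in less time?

You should be able to reach about five minutes per gut, because measuring intensity per cell needs much less sampling than you're using. I'd make these changes in order:

- Reduce averaging to 2x for β-gal and none for the markers. Each cell's mean already averages many pixels, so grainy images can still give precise measurements. This alone should bring you to ten minutes or less.
- Use 1 µm steps, which still give several sections per progenitor nucleus and cut time another 2.5-fold. Opening the pinhole to about 1.5 Airy units will help the faint cells.
- Image only the epithelium nearest the coverslip, if you don't already, since the far wall is dimmer and harder to quantify.
- Try a 40x oil objective of around NA 1.3. It covers about 2.5 times the area at the same zoom, so two tiles may do. Pixels of 0.3 to 0.4 µm are adequate, so if you stay at 63x, try 512 × 512.
- Collect well-separated dyes, such as DAPI and far-red, together after checking single-stained controls. Bidirectional scanning also saves time once the phase is aligned.

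At the bench, a brighter stain is the cheapest substitute for averaging. Titrate the anti-β-gal, incubate overnight at 4°C, and use a bright, cross-adsorbed secondary such as Alexa Fluor 568 or 647, away from the gut's green autofluorescence. Mount guts straight and in rows so that you can mark positions and queue them.

If your faintest cells are stem cells and the reporter is Su(H)GBE-lacZ (NRE-lacZ), extra averaging is unlikely to help, because it leaves them at background. Should you need to measure them, pilot E(spl)mβ-lacZ, which labels stem cells weakly and enteroblasts strongly, and check that Notch RNAi removes the weak signal.

Before committing, image three or four guts with both protocols, alternating which goes first to balance bleaching. Compare background-subtracted values from the same cells, particularly the faintest. If those suffer, restore 4x averaging for β-gal only. If touching cells merge, return to 1 Airy unit and try 0.7 µm steps. Then fix the settings for the whole study and mix groups within each session.

At five minutes each, your 120 guts would need 10 hours of scanning instead of 80, plus positioning time.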